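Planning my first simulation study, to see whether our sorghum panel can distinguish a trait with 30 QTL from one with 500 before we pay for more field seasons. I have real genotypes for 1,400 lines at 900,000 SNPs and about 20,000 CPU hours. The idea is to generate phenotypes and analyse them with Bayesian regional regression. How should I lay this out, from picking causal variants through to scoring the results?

Start with 30 and 500 QTL at two plausible line-mean heritabilities, representing current and extra seasons, with 50 replicates each.

For each replicate, draw causal SNPs with minor allele frequency above 0.01, assign normal effects and add noise to reach the target heritability. Remove those SNPs from the analysis set and thin evenly to roughly 50,000 markers, since dense panels can make nearly every window look active. Fit fixed windows of about 250 kb with structure covariates, identical priors and one shared effect variance. Window-specific variances can trap the active fraction near its starting value.

Time a few pilots first and check that they recover the simulated fraction, as 1,400 lines may need further thinning. Allowing 60 CPU hours per dataset, including two differently initialised chains, uses 12,000 hours and leaves room for reruns.

Score mainly how often the estimated fraction of active windows separates the architectures, choosing the cutoff on separate replicates. Also record power and false discoveries. Extra seasons are worthwhile if separation clearly improves.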